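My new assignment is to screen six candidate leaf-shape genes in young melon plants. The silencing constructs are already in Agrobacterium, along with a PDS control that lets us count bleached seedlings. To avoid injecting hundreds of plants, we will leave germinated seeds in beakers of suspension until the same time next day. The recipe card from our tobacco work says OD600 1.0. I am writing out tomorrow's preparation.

That card was written for leaves. Seeds bathed for a day often silence best at a much lower density, and 1.0 could cost me most of my useful plants. I will start at 0.4, using stock volume = bath volume × 0.4 / stock OD600, with no vacuum or additives to boost entry. Since I do not know this cultivar's optimum, replicate PDS and empty-vector batches at 0.2, 0.4, 0.6, 0.8 and 1.0 come first. At two weeks, the density giving the most usable silenced seedlings per seed becomes my screening density.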